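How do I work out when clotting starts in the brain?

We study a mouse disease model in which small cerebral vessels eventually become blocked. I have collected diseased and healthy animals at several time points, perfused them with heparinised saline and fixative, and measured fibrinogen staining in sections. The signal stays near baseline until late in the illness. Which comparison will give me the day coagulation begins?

Most people would pick the first day that staining exceeds controls, but that dates stable deposition. Early coagula can drift and dissolve. Flushing probably removes them, heparin suppresses clotting, and identically perfused controls cannot expose the loss.

Use a readout without perfusion or heparin. Inject fluorescent fibrinogen and record two-photon movies through thinned skull in diseased and healthy mice, starting early. Count moving aggregates and fixed occlusions separately, and date onset from the first excess. Washout remains an inference, so perfuse and stain those brains afterwards to see what sections miss.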